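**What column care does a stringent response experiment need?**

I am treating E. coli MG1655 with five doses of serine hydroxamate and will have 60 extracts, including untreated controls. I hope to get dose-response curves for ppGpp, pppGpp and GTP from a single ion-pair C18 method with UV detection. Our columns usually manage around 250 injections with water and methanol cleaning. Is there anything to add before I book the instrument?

Add a 50 mM EDTA wash at pH 8.0 roughly every 20–25 injections, provided your column allows that pH. Rinse with 5% acetonitrile on both sides of it, then clean and re-equilibrate normally. Otherwise ppGpp can split and be undercounted after just 30–50 injections, apparently from divalent metals that methanol leaves behind. The interval is only a starting point, so shorten it if a ppGpp standard broadens. Allow time for a separate strong anion-exchange run too. You will need it if ppGpp or pppGpp, spiked into extract at expected levels, cannot be quantified despite washing.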